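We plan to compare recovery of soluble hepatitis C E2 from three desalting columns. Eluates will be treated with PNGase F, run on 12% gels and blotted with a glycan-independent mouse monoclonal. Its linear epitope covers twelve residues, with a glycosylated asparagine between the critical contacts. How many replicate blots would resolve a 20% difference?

Your replicate count assumes that one narrow detector will still recognise a target you have chemically altered. Such detectors read a small feature, and report molecules lacking it as missing. Antithrombin, for instance, binds only some 3-O-sulfated motifs in heparan sulfate, so its binding can vanish while most of that modification remains.

Your digestion changes the very stretch that the antibody reads, turning the glycosylated asparagine into negatively charged aspartate. All three columns could appear to lose the protein, however many blots you ran.

PNGase F can abolish detection of an epitope spanning a glycosylation site, probably through that conversion, even when neither the glycan nor its asparagine is a mapped requirement. The evidence is limited to one antibody, so pilot yours on equal amounts of untreated, PNGase F-treated and EndoH-treated E2. EndoH preserves the asparagine and may preserve binding. Stain the same digests with Coomassie, including an enzyme-only lane, since PNGase F and stripped E2 both run near 35 kDa. If E2 stains but blots poorly, switch to untreated samples, and estimate your replicates from their variance.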